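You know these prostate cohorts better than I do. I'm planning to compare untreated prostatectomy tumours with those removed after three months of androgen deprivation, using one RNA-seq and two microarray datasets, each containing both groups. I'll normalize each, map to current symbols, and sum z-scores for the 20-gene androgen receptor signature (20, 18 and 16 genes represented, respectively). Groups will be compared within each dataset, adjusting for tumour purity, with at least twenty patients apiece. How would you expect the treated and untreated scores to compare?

I'd expect the treated tumours to score clearly lower in all three datasets, with some overlap between individual patients.

The signature mostly reads out genes that the androgen receptor switches on, such as KLK3 and TMPRSS2. Three months of deprivation removes much of the ligand, and that is ample time for those transcripts to fall but generally too soon for resistant disease to take over. Residual androgen in the prostate will keep some tumours partly active, so I'd expect a range of responses. Treatment also shrinks the epithelial compartment, which your purity adjustment helps separate from reduced signalling within tumour cells.

I do pause over having only 18 or 16 genes on the arrays. For that to change the result, though, the missing two or four would have to carry most of the treatment response. These genes respond to the same receptor and tend to move together, so keeping at least 80% of them should rank patients much as the full list would. Both groups within a dataset also lack exactly the same genes. The sums will have a somewhat different scale and perhaps a little more noise, but you're comparing within datasets, so the direction should be unaffected.

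I'd go ahead as planned, calculating each gene's z-scores across both groups together. Report the adjusted difference in standard deviation units for each dataset, and you should see three estimates pointing downwards.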